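When does a blank remove too much? In light-driven disinfection, bare roughened plastic can take many bacteria out of suspension, probably by adhesion, whereas coated plastic takes few in darkness. Subtracting the bare result deducts a loss that the coated reactor never suffers.

In RNA splicing assays, a "neutral" insert can carry an overlooked motif that suppresses a splice site. Measured against it, real suppressors seem idle and inert inserts seem to enhance. Both references generate signal of their own.

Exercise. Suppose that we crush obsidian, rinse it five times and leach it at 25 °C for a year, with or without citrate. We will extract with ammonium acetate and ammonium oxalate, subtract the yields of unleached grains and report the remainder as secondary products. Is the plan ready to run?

Solution. The reference may again be active. Like the bare plastic and the insert, unleached grains could contribute something that the test samples lack, probably soluble fracture surfaces and fines that leaching removes. Secondary products would then be underestimated.

Crushed rock, notably basalt, can give larger extracts when fresh than after 20 months of weathering, despite wet sieving and rinsing, so the subtraction can turn negative. Obsidian needs checking: look for declining yields in the citrate-free columns. Revise the analysis to report initial and final extractable pools, and compare citrate columns with replicated citrate-free ones leached equally long. Call that difference a relative effect of citrate.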